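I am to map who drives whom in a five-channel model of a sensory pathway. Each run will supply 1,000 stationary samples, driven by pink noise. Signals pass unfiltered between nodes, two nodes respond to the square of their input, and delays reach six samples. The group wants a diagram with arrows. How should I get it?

Many methods would decide the form of every interaction before seeing the data. If that form is wrong, whatever remains adjustable makes up the difference. Protein chemists meet this when a two-state unfolding fit overstates the stability gained by stiffening one floppy helix, probably because it treats separate transitions as one.

My obvious choice, partial directed coherence (PDC), allows only weighted sums, so it cannot express those squares. I might expect just two missing arrows. But a few nonlinear couplings can fill the whole diagram with false ones, probably because other channels serve as proxies, and these can pass phase-shuffled surrogate tests. Labs' results are mixed, so I need to check our case.

I'll run PDC with at least 100 surrogates, alongside a nonlinear measure, partial mutual information on mixed embedding (PMIME), with lags covering six samples. PMIME can fail when coupling is confined to frequency bands, though ours is unfiltered. I'll score both on about 100 realisations of a similar, known network. If PDC is much denser and disagrees strongly, I'll distrust all of it and prefer PMIME.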